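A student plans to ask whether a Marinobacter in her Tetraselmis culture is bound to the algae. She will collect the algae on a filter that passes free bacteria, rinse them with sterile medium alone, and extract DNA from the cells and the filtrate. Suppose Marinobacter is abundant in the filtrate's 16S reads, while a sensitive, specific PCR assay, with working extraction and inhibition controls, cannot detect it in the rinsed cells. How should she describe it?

She should call it free-living or loosely associated. This follows from tracing where each part of the population goes.

Write the total number of Marinobacter cells as N = F + L + T + I, for those that are free, loosely held, tightly attached and internal. Filtering removes F, and rinsing removes L. The extract from rinsed algae therefore represents T + I. A negative assay with working controls puts that sum below the detection limit, d. Neither term can be negative, so T < d and I < d. Since the bacterium is plentiful in the filtrate, its detectable population belongs to F + L.

The argument would fail if the loss appeared only after a bleach wash. A bleached sample cannot be equated with I, since a bacterium that lives partly inside an alga can be abundant in reads from rinsed cells and scarce after bleaching. Locating such a taxon takes specific fluorescent probes and confocal imaging.

Here the algae meet nothing but sterile medium, and rinsing alone removes the bacterium. There is no detectable cell-bound population left to locate, so she can record Marinobacter as free-living or loosely associated without imaging.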